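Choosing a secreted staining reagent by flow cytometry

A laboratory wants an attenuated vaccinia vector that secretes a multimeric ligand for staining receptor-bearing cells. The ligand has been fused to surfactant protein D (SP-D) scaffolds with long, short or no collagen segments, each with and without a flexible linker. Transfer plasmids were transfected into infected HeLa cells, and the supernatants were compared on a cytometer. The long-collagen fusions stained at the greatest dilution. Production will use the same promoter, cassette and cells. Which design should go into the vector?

Build two recombinants in parallel, one carrying the screen winner and one carrying the best active collagen-free design. The latter keeps the N-terminal peptide and coiled coil for oligomerisation, and may benefit from the linker.

Building only the winner assumes that the genome will express each cassette as the plasmid did. Collagen-containing fusions can, however, be made so poorly from the genome that the order reverses. Staining activity is roughly concentration multiplied by activity per unit protein, so a cytometer is as exposed to this loss as any other instrument. A second collagen design is weak insurance, since both may fail together.

Infect production cells with sequence-verified, titred stocks at equal multiplicity, and harvest together. Find the dilution of each supernatant that gives a fixed, unsaturated fluorescence, including saved screening samples. Check yield by reducing immunoblot against a shared epitope. Keep the recombinant with the highest reproducible activity per millilitre, provided it replicates like the empty vector.

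The evidence covers one fusion partner in Copenhagen-strain vaccinia, so this comparison also tests whether the problem applies here.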